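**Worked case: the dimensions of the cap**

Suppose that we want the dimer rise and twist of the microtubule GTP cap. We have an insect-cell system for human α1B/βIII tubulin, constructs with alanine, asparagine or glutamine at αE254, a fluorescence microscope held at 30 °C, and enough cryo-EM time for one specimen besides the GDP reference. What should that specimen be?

Whichever construct we take, its altered side chain will recur at regular intervals throughout the object being measured. In such arrays, tiny misfits probably accumulate, so chemical similarity between two residues is a poor guarantee of similarity between two assemblies.

Glutamine is closest to glutamate, yet pure αE254Q adds subunits about 1.6 times as fast as wild type and nucleates nearly three times as fast. Its rise is 82.3 Å, against 81.5 Å for GDP. Choosing it would probably halve our estimate of the expansion. The other pure mutants have faults of their own: N grows slowly, and A hypernucleates.

The specimen should be a mixture, whose proportions have to be found by experiment. We begin at 2 µM Q and 8 µM N with 1 mM GTP, and sample 5–30% Q at constant total tubulin. We fit plus-end speed with a saturating exponential and take the fraction that matches wild type while growing straight. Next we test nucleation and persistence length, neither of which was tuned. Finally, we reconstruct undecorated 13-protofilament microtubules without symmetry, expecting a rise near 83.2 Å and a twist near +0.1°, and report both as values from a mimic.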